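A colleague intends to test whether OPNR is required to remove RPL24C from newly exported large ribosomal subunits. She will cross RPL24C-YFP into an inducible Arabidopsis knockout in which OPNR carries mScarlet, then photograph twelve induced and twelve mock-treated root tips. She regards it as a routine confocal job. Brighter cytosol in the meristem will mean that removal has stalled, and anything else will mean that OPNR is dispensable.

The controls are sensible, but the decision rule would lead her to dismiss OPNR wrongly. This fusion already has a bright cytosolic signal in normal meristems, and losing OPNR dims it. Meanwhile, the native protein builds up in cytosolic 60S fractions of callus with other members of the complex knocked out. The high baseline might conceal retention, or YFP might interfere with recycling. Neither explanation has been established.

She should cross in YFP-NOG1-1, a normally nuclear reporter that gains cytosolic signal in this knockout. BUD20-YFP would also serve. She can then give five-day-old seedlings 5 µM β-estradiol, wait three days, and confirm that mScarlet has disappeared. With microscope settings held constant, she should look for background-subtracted cytosolic intensity above the spread of the age-matched mock roots.

Such a gain speaks only indirectly about RPL24C, and its specificity for this step in plants is unsettled. I recommend approving the experiment with YFP-NOG1-1, supported by mass spectrometry comparing native RPL24C in cytosolic 60S fractions from knockout and wild-type callus.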